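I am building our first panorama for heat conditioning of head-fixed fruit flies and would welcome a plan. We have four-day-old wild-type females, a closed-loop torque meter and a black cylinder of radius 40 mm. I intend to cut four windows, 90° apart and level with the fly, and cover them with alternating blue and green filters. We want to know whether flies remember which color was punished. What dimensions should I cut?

Cut each window 40° wide, from 7.1 to 23.1 mm above the eye. Height equals radius × tan(elevation), so this spans +10° to +30° and centers the colors at +20°. Level each head, since tipping it upward lowers the frontal image by about the same angle. Against black, your planned eye-level windows could give almost no memory while discrimination and heat avoidance look normal. Treat +20° as a starting value, and check it in your rig using (safe time − punished time)/total time with the heat off.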